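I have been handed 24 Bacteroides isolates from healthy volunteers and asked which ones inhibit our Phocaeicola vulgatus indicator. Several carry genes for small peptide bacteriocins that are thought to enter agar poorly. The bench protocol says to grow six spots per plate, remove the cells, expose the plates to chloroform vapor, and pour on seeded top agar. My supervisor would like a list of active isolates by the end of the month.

My first instinct is to look for a circle over each spot. But peptide that stays on the surface could be swept along by the molten agar, leaving streaks and detached patches, even over an inactive neighbor. I could discard real activity or credit the wrong isolate.

I will mark the footprints before removing cells, pour without swirling, and draw the pouring point and direction on each dish. Then I will inspect the whole lawn, recording footprint clearing, connected streaks, and detached patches separately. Any isolate whose footprint is overlapped by a streak or patch stays unresolved.

The step that matters most is retesting candidates one per plate, alongside a plate with no producer. If I cannot trace a patch, all six isolates get retested. Inhibition must recur, although its shape may change.

Transport by the pour is an interpretation resting on little evidence, so I will pour replicates from another direction. Streaks that follow the flow would support it, while similar gaps on the control would suggest faulty overlays. My list will say active, inactive, or unresolved, with no ranking by cleared area.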